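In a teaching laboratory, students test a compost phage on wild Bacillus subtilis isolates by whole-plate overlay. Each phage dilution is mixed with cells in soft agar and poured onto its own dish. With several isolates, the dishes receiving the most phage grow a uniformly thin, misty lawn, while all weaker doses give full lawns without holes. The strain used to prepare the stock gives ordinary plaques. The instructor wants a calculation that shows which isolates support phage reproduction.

An overlay counts only those infections that spread far enough to become visible before the lawn stops growing. Slow adsorption, a long latent period or a small burst can keep a productive infection below that size. Sparse infections then go unseen, while very many together thin the lawn.

Yet a heavy dose can also thin a lawn without yielding progeny, through lysis from without, abortive infection or antibacterial substances in the stock. These effects vanish on dilution too. Both explanations predict the students' dishes, so calling the isolates non-hosts goes beyond the data, as does calling them hosts.

The explanations differ in what happens to phage numbers. In a closed flask,

final free phage = starting phage + progeny released − phage adsorbed or inactivated.

Without progeny, the count should stay level or fall. A real increase therefore demonstrates reproduction, and it is easiest to see when the starting number is small. The procedure follows from this.

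1. Set aside every isolate with thinning but no plaques as undetermined.
2. Grow each to exponential phase in broth, add about one phage per ten cells, and measure the starting titre.
3. Prepare a flask of phage without cells, one of phage with the stock's propagation strain, and one of each isolate alone, since wild bacteria may release their own phages.
4. Shake all flasks for 24 hours at a temperature suited to the isolates.
5. Filter out cells and titrate on the propagation strain, where particles can be counted.
6. Find A = log10(final titre / starting titre), using duplicate flasks in at least two independent experiments. A value of 1 means a tenfold gain.

Count an isolate as a host identified in broth when A is reproducibly positive beyond titration error and any change without cells. Repeat close calls, and otherwise record no amplification detected under these conditions. Whether the phage suppresses bacterial growth requires separate killing curves.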